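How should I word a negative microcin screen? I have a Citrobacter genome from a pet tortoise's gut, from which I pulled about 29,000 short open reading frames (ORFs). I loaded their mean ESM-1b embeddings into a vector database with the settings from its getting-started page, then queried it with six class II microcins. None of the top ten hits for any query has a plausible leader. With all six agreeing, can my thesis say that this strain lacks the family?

**Best answer:** Not yet. Find out what your database computes, because embedding searches commonly use cosine. At this scale, cosine can leave a real microcin off the list for all six queries, so their agreement offers little reassurance. One untested explanation is that it throws away vector magnitude, which might separate relatives from the many similarly oriented bystanders.

The main fix is to rerun with Manhattan distance on the original vectors:

`d = np.abs(X - q).sum(axis=1)`

Here X holds one ORF per row and q is a query. Smaller is better. Plain Euclidean distance works much the same, but beware of databases that normalize on import. Selecting Euclidean on those stored vectors would return your cosine ranking unchanged.

The full sequence of work is as follows.

1. Ensure that your ORFs span 30–150 residues and come from all six frames, since predicted gene sets can lack microcins.
2. Regenerate the residue-averaged embeddings without scaling if the originals are gone. Use whole precursors as queries.
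3. Compute d and sort upward for each query.
4. Hide your known microcins among all 29,000 ORFs. Disregarding self-hits, they should pull each other into the top five. Don't shrink the test to a few hundred sequences, where a bad metric can look fine. Keep any alternative, including standardization, only if it does at least as well.
5. Plot the best 50 distances per query, looking for ORFs that recur in the first two ranks before a jump.
6. Vet those for a 15–18-residue leader of the double-glycine type, hydrophobic residues at −4, −7 and −12 from the cleavage point, and around 12–26% glycine. A nearby peptidase-containing ABC exporter and membrane fusion protein strengthen the case. Plenty of hits will be spurious.
7. Look for the exporter across the genome too. Finding it would hint at a missed microcin.

This advice has a small evidence base, and not every lab sees the same advantage, so do run step 4. If it passes and you still have nothing, write "not detected".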